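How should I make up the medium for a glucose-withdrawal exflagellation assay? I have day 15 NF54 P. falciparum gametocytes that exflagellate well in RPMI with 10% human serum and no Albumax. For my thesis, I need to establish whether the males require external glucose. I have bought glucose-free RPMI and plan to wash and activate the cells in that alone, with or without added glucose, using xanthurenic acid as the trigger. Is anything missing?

Best answer: Add 0.1% human serum (10 µL per 10 mL) to every wash and activation medium in both arms. Without serum, exflagellation is erratic even with plentiful glucose, so you cannot trust your positive control. Your usual 10% would hide the requirement by supplying about 500 µM glucose. At 0.1%, you add only about 5 µM, against a half-maximal requirement near 100 µM. Expect full exflagellation with glucose and none without. These values come from one strain, so confirm them with your serum in three independent cultures.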